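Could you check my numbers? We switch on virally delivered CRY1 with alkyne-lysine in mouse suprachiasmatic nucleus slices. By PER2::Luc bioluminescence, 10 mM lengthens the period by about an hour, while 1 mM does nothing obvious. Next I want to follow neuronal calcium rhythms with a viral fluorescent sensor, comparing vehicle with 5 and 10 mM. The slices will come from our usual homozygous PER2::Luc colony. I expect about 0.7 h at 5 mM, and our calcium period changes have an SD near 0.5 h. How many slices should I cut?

You can plan directly from your existing effects. A change of reporter matters when it also changes the clock's proteins. PER2::Luc puts a fusion in place of a CRY1 binding partner, and slices with native PER2, such as pCry1-Luc, can lengthen up to about twice as much at higher doses. Your slices, however, come from the same colony, so they carry the same fusion whichever signal you record. Calcium peaks at a different time from PER2, but a fixed offset cannot change the steady-state period.

1. Keep your expectations of 0.7 h at 5 mM and about an hour at 10 mM. The new sensor gives you no reason to restore the 1 mM group.
2. For two comparisons against vehicle at 80% power, use n = 19 × (SD/effect)² + 1. With 0.5 and 0.7 h, that rounds up to 11 usable slices per group.
3. Cut a few spares for 10 mM, where rhythms weaken.
4. Use one batch of CRY1 virus, fit several cycles, and confirm reversal on washout.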